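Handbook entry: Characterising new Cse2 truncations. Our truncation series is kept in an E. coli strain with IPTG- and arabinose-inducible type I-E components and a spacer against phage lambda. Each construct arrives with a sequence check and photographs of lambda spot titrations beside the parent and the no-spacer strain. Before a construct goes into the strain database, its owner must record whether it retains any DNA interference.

Score this by transformation, because weakened variants can plaque normally even when the parent blocks phage far better than plasmids.

1. Induce before making cells competent, so that complexes await incoming DNA.
2. Electroporate about 10 ng of empty, target and escape-mutant plasmid separately, using three independent batches to measure scatter.
3. Calculate log10(empty/target efficiency) to cancel competence, and subtract the no-spacer value to correct for DNA quality.
4. Record any reproducible reduction as activity, provided the escape plasmid transforms like the empty vector, which shows specificity.
5. Record "undetectable" only if the confidence interval includes zero and excludes 0.5, a provisional margin.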